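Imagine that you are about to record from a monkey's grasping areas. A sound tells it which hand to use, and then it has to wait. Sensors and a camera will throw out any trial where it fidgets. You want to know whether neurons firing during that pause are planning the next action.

Ask the hands first. Movements too slight for rejection can give away the instruction. We know that from just one macaque, and they might explain early tuning that looks like planning. So keep the whole motion trace, zero it before the sound, and decode the hand across cue and delay with a cross-validated linear classifier, monkey by monkey. If it does no better than shuffled labels, planning remains a reasonable reading. If it wins, retest the tuning in motion-matched trials and equally many random ones. Call whatever disappears only with matching movement-linked.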